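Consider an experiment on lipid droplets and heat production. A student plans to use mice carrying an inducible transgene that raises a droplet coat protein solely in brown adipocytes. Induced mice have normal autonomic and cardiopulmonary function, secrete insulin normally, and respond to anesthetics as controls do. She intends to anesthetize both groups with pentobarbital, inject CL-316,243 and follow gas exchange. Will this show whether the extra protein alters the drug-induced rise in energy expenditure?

The customary test records an anesthetized mouse before and after the agonist, and its weakness is that the signal depends on delivery of drug, oxygen and fuel as well as on the fat. That weakness matters after a body-wide manipulation. Mice that develop with widespread sympathetic loss can respond poorly under pentobarbital despite brown fat that tests normal. Much of their deficit depends on anesthesia, for reasons not yet established, so they are measured awake and their tissue is tested separately.

The student's transgene, however, acts only in brown adipocytes. Her mice also have normal autonomic control, circulation, breathing, insulin secretion and anesthetic sensitivity. Under these conditions the anesthetized assay is appropriate, and it spares her the noise of movement and handling.

She should hold both groups at the same temperature, record a stable baseline, inject the agonist and follow the whole rise. The response is stimulated expenditure minus baseline, compared between groups with allowance for sex and body weight. She should proceed under pentobarbital as planned.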